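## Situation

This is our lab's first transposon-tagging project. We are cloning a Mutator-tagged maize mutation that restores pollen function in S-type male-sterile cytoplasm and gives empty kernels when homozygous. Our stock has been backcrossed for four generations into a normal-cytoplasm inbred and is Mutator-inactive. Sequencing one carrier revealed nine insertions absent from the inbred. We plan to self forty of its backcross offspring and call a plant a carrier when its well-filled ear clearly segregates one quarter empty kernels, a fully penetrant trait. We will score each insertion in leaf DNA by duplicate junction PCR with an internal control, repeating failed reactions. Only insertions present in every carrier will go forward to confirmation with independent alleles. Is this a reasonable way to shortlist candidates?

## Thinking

The filter assumes that every plant I call a carrier has the same causal insertion and that I can reliably detect it. I should see whether anything about this mutation breaks that.

The pollen effect comes to mind first. In S cytoplasm, restoration acts in the individual pollen grain, so essentially only mutant pollen would function and a selfed heterozygote would give about half empty kernels. But our stock has normal cytoplasm, where both pollen classes should work, so one quarter is the right expectation. Lethality is no obstacle either, since I am genotyping living heterozygotes.

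Could Mutator itself separate genotype from phenotype? In an active stock, new insertions could create lookalike mutants, and somatic excision could complicate leaf PCR. Ours is inactive, so both are unlikely. I also know that some Mutator alleles lose their phenotype when the system is silenced, but this one is fully penetrant. Even an overlooked carrier would only shrink the sample, because I am not requiring absence from plants with normal ears.

The damaging mistake would be a false carrier, since one could eliminate the true insertion. Poor pollination should not produce one when I demand a well-filled ear with clear segregation. An old, unrelated empty-kernel mutation could, but any given unlinked one has only about a one in sixteen chance of surviving four backcrosses unselected, and it would betray itself through ears with nearer seven sixteenths empty kernels. Nothing here suggests that. A false negative PCR would be equally damaging, but duplicates, the internal control and repeats already address it.

That leaves the numbers. Forty offspring should include about twenty carriers, and an unlinked insertion would appear in all twenty roughly once in a million tries. An insertion five centimorgans away would pass about a third of the time, so a neighbor may survive. That is acceptable in a shortlist, and independent alleles are exactly what distinguishes a neighbor from the cause.

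I am confident this is a reasonable way to shortlist candidates, and I would run it as planned.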